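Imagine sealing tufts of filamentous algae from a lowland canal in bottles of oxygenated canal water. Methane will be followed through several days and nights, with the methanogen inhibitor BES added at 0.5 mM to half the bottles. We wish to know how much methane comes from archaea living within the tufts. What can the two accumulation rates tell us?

A bottle records a balance. With methanogen production M, other production P and oxidation X, the control rate is

C = M + P − X.

Let BES eliminate M and change the remaining balance by S. The treated rate is

B = P − X + S, so C − B = M − S.

Subtraction thus yields M only when S is negligible. In oxygenated mountain lake water, B exceeds C roughly a third of the time, through a mechanism yet to be identified. For canal algae, S may or may not matter.

To check, measure both rates in triplicate on several dates, sampling every 6–24 hours for 96 hours. However, equal rates fit both M = 0 and M = S. One equation cannot fix two unknowns, so also assay mcrA and methanogen 16S rRNA genes and transcripts, initially and finally. They indicate whether M is plausible without measuring it.

When B exceeds C, discard the subtraction. Otherwise, infer a methanogen contribution if B is lower and markers are expressed, and seek another source if production proceeds with markers always absent.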